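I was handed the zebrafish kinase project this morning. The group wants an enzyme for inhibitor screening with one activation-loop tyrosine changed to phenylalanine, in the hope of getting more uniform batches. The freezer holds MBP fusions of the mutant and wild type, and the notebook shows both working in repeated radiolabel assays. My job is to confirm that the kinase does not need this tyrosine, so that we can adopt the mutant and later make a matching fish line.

What do I actually know? I know that the mutant works while attached to MBP. A loop mutant like this can be nearly inactive on GST even though wild type works on both, so our healthy wild-type control does not settle it. Perhaps MBP props up a fragile protein, or perhaps GST dimerization worsens a small defect. Switching to ATPγS would only give me another view of the same fusion.

The evidence behind this worry is slim, and it does not tell me which tag to trust. I will find out for our enzyme, and that takes priority over trying other substitutions.

First, I will make wild type, mutant and kinase-dead protein with MBP and with GST, purifying all six in parallel and repeating the preparations independently.

Second, I will cleave a portion of each and remove the tag. This is a precaution, since the released kinase may keep whatever folding or phosphorylation it acquired during expression.

Third, I will measure self-labelling and substrate labelling together, at matched kinase molarity and while the reactions are linear.

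Fourth, I will compute (mutant rate − dead rate) / (wild-type rate − dead rate) for every format, then ask whether the formats differ by more than the batches do.

If activity survives everywhere, I can call the substitution tolerated. If it is always near zero, the residue is required in vitro and I must revisit the old assays. A split result gets reported as construct-dependent, and I will then look at aggregation, stability and directly measured loop phosphorylation. A glutamate mutant might just break the enzyme, so I will not rely on one to decide.

For the fish, I will propose native-promoter rescue of a null, comparing mutant with wild type at similar protein levels. Even an active enzyme could fail there if the tyrosine is needed for regulation.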